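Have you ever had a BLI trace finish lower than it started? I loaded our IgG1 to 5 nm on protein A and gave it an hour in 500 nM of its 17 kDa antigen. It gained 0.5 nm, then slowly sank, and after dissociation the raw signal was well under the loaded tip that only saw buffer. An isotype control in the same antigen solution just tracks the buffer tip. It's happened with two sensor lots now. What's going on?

Finishing below the buffer tip strongly suggests that antigen binding is releasing your antibody from protein A. Losing just 10% of your 5 nm load cancels the 0.5 nm gain, and the buffer tip can't correct for it because it never sees antigen. Your isotype control and two lots argue against buffer effects or faulty tips. The mechanism is uncertain: antigen may alter the Fc's conformation or, if the antibody is VH3, disrupt a Fab contact with protein A.

- Couple the antibody covalently to amine-reactive sensors, where the sinking should disappear, or use biotinylated antibody on streptavidin. Anti-Fc capture may work, but check it against covalent coupling.
- If you must use protein A, try 1 nm loading to limit crowding, at most 100 nM antigen and 5 to 10 minutes of association. Even a flat trace can hide loss, so run protein A and covalent tips side by side, each with a buffer reference.

Don't fit the sinking trace, since its off-rate includes antibody loss.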